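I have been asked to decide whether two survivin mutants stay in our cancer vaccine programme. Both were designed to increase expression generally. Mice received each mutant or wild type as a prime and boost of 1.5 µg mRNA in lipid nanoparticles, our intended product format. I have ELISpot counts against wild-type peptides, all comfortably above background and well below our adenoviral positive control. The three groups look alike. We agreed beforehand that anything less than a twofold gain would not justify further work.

Counts like these arise when cells take up the RNA and make antigen, which primes the T cells we later restimulate. Similar counts can mean that the designs are equally good, or that delivery supplied so much antigen that their differences stopped mattering.

I would worry about the second reading if the candidates had been given in a potent adenovirus. There, even dilution may leave each transduced cell making ample antigen, and I would want a weaker format before rejecting anything. But these mice received low-dose mRNA, and the positive control shows that their responses had room to rise. I already have the sensitive comparison, so the ordinary analysis will do.

I will take log10 counts, subtract the wild-type mean from each mutant's mean, and calculate confidence intervals that allow for two comparisons. Back-transforming gives me the fold ratios. If a mutant's upper limit is below two, I will recommend dropping it. If its interval spans both one and two, I need more mice in the same format. Nothing here calls for another delivery platform.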